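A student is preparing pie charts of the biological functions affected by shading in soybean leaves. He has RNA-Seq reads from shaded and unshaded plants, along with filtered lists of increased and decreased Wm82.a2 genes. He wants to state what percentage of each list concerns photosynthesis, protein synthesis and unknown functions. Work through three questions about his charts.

1. The usual first move is to divide each category's count by the list length. Why might that mislead?

The denominator may include ribosomal DNA, dozens of pieces of which are called genes in this annotation. When rRNA content differs between treatments, they can pass routine filters together and swell one list, often appearing as unknowns.

2. What should he do before drawing anything?

He should find models resembling nuclear or organellar rRNA, using about 90% identity over 100 bases as a starting rule, and record their number in each list. He should then redo normalization and testing without them. Ribosomal protein genes encode real messages and get their own slice.

3. How much could the percentages move?

If a fraction r of a list is ribosomal DNA, removing it multiplies an uncontaminated category's share by 1/(1−r). An r of a quarter to a third raises that share by a third to a half. Such values are possible but thinly supported, so he must measure r himself for each direction.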